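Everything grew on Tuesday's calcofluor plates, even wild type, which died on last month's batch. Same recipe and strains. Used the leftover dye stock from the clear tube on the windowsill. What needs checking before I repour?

The dye stock is the prime suspect. Calcofluor is light sensitive in solution, and a clear tube on a windowsill could easily leave you with too little active dye. Replace it even if it still glows under UV, since that won't tell you its strength. Make a fresh 10 mg/mL stock in water, adding a little NaOH dropwise if it won't dissolve, then filter sterilise it and freeze aliquots wrapped in foil.

Next, check the medium's pH. Calcofluor precipitates in acidic medium, particularly unbuffered synthetic medium, so look for haze or specks in Tuesday's plates. Buffering to about pH 6 with 50 mM MES helps. Add the dye once the agar has cooled to about 55°C, mix well, store the plates in the dark and use them within a few days.

Also check the dilution arithmetic and the inoculum. A 10 mg/mL stock needs 5 mL per litre for 50 µg/mL, whereas ready-made staining solutions are often only 1 mg/mL. Heavy spots can grow through the dye, so start at an OD600 of about 0.1 and spot tenfold dilutions.

Before pouring a full batch, test a few plates from one bottle of agar with no dye, old stock and fresh stock at last month's concentration. Spot wild type, plus chs3Δ as a resistant control if you have it. If only the fresh stock kills wild type, you have your answer. If neither does, and the pH and inoculum are right, try 25, 50, 100 and 200 µg/mL, then a new lot of powder.

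Killing wild type is right if you are selecting for resistance. If you are looking for hypersensitive mutants, choose a dose from that series at which it still grows well.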